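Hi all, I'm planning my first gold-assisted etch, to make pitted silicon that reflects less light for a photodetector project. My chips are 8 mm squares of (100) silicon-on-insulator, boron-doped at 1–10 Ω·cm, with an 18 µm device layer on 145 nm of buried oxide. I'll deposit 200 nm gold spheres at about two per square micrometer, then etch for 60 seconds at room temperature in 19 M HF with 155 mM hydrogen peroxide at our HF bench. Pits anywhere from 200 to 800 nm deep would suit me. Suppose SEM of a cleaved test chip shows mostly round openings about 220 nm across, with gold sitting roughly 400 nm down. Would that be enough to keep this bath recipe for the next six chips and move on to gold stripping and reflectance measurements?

Round openings about 220 nm across, with 200 nm gold spheres roughly 400 nm below the surface, are what local gold-assisted etching should produce. The close match in diameter argues against much sideways etching, and the depth is comfortably inside the target. Later chips could etch half or twice as fast and still reach its limits.

The buried oxide deserves a thought because concentrated HF attacks it. However, the pits stop more than 17 µm above it, so the bath should reach it only at the chip edges. At a typical rate of order a micrometer per minute, the undercut would be negligible on an 8 mm square. The oxide also isolates the device layer electrically, but this reaction needs no current through the substrate, since peroxide reduction and silicon dissolution occur together around each particle.

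Holes spreading from the gold could make the surrounding silicon porous. That is mainly a concern with heavy doping or a larger proportion of oxidant, whereas this silicon is lightly doped and the bath is very rich in HF. Some particles may wander or cluster, but mostly round openings of the expected size suggest little trouble, and reducing reflection does not require perfectly straight pits.

The image cannot establish the optical benefit. Two such openings per square micrometer cover about 8% of the surface, so the reduction could be modest. That is what the reflectance measurement will determine, and a small effect would point first to particle density, with no reason to blame the bath.

Yes, that SEM result would be enough, with good confidence, to keep the recipe and 60 second etch for the next six chips and proceed to gold stripping and reflectance measurements.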